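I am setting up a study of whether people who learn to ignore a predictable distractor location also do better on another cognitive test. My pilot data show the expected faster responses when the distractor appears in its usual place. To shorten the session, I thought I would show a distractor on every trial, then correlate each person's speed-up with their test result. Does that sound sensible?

Please keep the trials without a distractor. Someone who is barely distracted can show little speed-up however well they learn, so your score mixes learning with susceptibility to capture. Expect the two scores to correlate at roughly one half. That figure rests mainly on one kind of colour-singleton task, so verify it in yours.

I would preregister this plan.

First, define suppression as rare-location minus frequent-location time, and capture as rare-location minus distractor-absent time, using correct responses.

Second, fit all three conditions and the test result in a hierarchical model with correlated participant effects. For each posterior draw, take the correlations among suppression (S), capture (C) and the test (Y), and compute (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Present its interval next to the unadjusted one.

Third, correlate odd-trial with even-trial suppression, then repeat without bivariate outliers, defined by squared minimum covariance determinant distances over 13.8. Respectable reliability can nearly disappear when a few people are removed. Refit the model without them too.

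Conclude that learning matters only if the adjusted association holds in both fits.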